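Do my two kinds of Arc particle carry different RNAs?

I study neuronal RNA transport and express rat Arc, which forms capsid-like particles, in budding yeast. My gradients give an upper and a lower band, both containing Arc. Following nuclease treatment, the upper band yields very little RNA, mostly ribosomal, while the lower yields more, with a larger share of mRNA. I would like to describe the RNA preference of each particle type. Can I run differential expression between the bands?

Your samples come from two different depths, and one contains barely any RNA. Each depth collects its own mixture of yeast complexes, some of which may protect RNA from nuclease. The bands could therefore differ even if Arc packaged nothing, and the sparse upper band is especially easily swamped.

Give each band its own Arc-free partner. Put equal numbers of vector-only and Arc-expressing cells through the full protocol, aiming for three independent preparations. Mark both band heights on the vector-only tube and harvest those two zones separately, even if they appear empty. Digest, extract and sequence all four fractions in the same manner.

Compare upper with upper and lower with lower, dividing Arc counts per million by vector-only counts per million. An eightfold excess and an adjusted p below 0.01 in edgeR make a reasonable first screen. Only then compare the candidate lists, remembering that enrichment alone does not prove enclosure. If rRNA is unenriched, you cannot distinguish it from background, though Arc might still capture some indiscriminately.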